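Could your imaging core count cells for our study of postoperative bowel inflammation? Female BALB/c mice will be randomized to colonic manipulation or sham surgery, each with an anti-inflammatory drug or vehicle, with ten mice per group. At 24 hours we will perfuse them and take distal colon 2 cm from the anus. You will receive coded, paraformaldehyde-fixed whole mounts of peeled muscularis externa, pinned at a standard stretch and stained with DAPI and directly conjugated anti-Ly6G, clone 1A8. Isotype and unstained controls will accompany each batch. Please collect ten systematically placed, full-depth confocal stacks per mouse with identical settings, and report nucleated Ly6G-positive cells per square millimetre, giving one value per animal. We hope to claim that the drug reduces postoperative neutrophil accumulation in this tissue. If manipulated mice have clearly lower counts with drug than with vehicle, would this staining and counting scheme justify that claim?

A lower count supports the claim provided that the counted cells are neutrophils and are equally detectable in both treatment groups. Clone 1A8 is well suited to the first requirement. It recognizes Ly6G without the Ly6C cross-reactivity of Gr-1 antibodies, so the monocytes that also enter manipulated bowel should not be mistaken for neutrophils. Although this antibody can deplete neutrophils in a living mouse, here it meets them only after fixation and cannot alter their recruitment.

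The muscularis contains many macrophages that can bind antibodies or certain fluorophores, and fixation adds autofluorescence. The isotype and unstained controls would expose substantial background of either kind, while direct conjugation avoids a secondary antibody reacting with mouse immunoglobulin in inflamed tissue. Requiring a nucleus excludes most debris. Could the drug dim Ly6G enough to hide cells? Expression varies somewhat with maturity and activation, but recruited neutrophils are generally bright, and a modest shift would affect intensity far more than cell number. Nothing given suggests a larger effect.

An anti-inflammatory drug may also reduce swelling, which would distort counts per unit volume or per thin section. Counting through the full depth and dividing by surface area largely removes that problem, and standard stretch keeps the area comparable. Any poorer antibody penetration in thicker, more inflamed tissue would tend to lower the vehicle counts and understate the benefit. Perfusion clears most circulating cells, so a change in blood neutrophils should contribute little directly.

Patchy infiltration is handled by ten systematic fields at a fixed anatomical site, and coding prevents knowledge of treatment from steering the counts. One value per mouse gives the correct unit of replication, while the sham groups show both the rise caused by manipulation and any drug effect on the baseline.

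The core should proceed with the scheme as proposed. Clearly lower counts would justify, with good confidence, the claim that the drug reduces neutrophil accumulation in the distal colonic muscularis at 24 hours, a statement that holds whether fewer cells arrive or fewer remain.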